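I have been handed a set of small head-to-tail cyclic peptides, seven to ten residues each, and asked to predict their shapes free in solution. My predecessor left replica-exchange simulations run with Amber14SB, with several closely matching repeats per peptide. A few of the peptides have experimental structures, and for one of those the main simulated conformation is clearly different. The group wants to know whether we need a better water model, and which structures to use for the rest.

Matching repeats tell me little, because they all face the same barriers. Escaping a basin in a ring can require neighboring ψ angles to flip together, which may be too rare even at 455 K with good exchange acceptance. Every repeat could be stuck in the same place, so I will test that before touching the water.

First I will find which φ, ψ and ω angles differ from experiment and follow them through time. Missing or one-way transitions mean the populations have not equilibrated. Next I will raise the top temperature until crossings recur, with force field and solvent unchanged. If the cluster shrinks at 300 K, that points to trapping. Separately, I will try simulated tempering, and Amber14SB with Amber96 ψ parameters. I can blame the model only if the cluster still dominates despite reversible crossings.

For the predictions I will pool protocols, since their wrong basins tend to differ while the native one recurs.

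1. I will run Amber96 and Amber14SB in generalized Born solvent, each with replica exchange (eight replicas, 1 μs each) and simulated tempering (10 μs, 300–500 K).
2. I will drop the first 10% and retain the 300 K frames.
3. Within and between protocols, I will compare each RMSD histogram P with the mean Q using JSD = ½KL(P‖M) + ½KL(Q‖M), where M = (P+Q)/2 and KL is relative entropy. Below 0.05 counts as agreement. I will also inspect F = −kT ln(density) over RMSD and radius of gyration.
4. I will combine equal frame counts per protocol and align the backbones.
5. I will keep the coordinate principal components covering 80% of the variance, cluster with HDBSCAN, and take the largest cluster's centroid.

This mainly insures me against one unlucky protocol, and the pooled fractions are not equilibrium probabilities. The evidence is limited and comes mostly from rigid peptides, so I will check it against our known structures.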